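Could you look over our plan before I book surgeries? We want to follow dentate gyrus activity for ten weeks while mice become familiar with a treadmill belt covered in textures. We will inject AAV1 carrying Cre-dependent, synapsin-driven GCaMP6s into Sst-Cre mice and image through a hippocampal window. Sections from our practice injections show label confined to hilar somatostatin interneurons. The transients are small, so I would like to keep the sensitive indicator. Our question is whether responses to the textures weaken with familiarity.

Keep GCaMP6s and go ahead. Slow indicators are a concern in the dentate when they are strongly expressed in granule cells, which gate excitation into the hippocampus. There they can raise excitability and cause generalized seizures, often six to eight weeks after injection, and I would recommend GCaMP6f at a low dose. Your label is confined to interneurons, so that cause is absent, and you have no reason to give up sensitivity on its account.

Use your usual working dilution, let expression settle, and record a reference image so that you can find the same cells each week. Hold laser power and detector gain steady. Correct for motion, subtract neuropil, and calculate ΔF/F as (F − F0)/F0, where F0 is baseline fluorescence. Align responses to each texture and compare sessions at matched running speeds, since locomotion strongly influences interneurons. Present a new belt at the end to help separate familiarity from drift. Treat the mouse as the unit of replication, exclude cells with filled nuclei, and confirm targeting in your routine final histology.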